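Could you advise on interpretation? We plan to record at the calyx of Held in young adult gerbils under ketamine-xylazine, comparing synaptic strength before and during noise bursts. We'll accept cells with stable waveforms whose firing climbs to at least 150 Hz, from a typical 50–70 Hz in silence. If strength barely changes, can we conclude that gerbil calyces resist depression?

Most people would first ask whether the sound drives the cells, but your 150 Hz criterion settles that. My concern is that your baseline already includes a good dose of the stimulus. When a preparation provides an input for itself, topping it up can do little, however important it is. Tobacco lysate, for instance, puts an unnatural amino acid into protein without the engineered enzyme meant to enable this, probably using its own enzymes, which could mask the added one.

Your spontaneous spikes may likewise have done the sound's work, making a depressed synapse look resistant.

In mice, fast-firing 129S2 × C57BL/6J hybrids show very little sound-evoked depression, probably for this reason. Young adult C57BL/6J, firing roughly half as fast, are the better choice, especially their cells below 20 Hz. For gerbils this is only a suspicion, so run a pilot. Seek out quiet cells, and plot late-burst strength relative to baseline against spontaneous rate. If the quiet cells depress more, build the study around them.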